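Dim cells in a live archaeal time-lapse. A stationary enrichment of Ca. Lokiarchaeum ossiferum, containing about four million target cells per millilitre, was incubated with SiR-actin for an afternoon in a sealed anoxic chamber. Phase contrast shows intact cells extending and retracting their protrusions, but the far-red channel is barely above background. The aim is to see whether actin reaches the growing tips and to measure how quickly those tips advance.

The likely cause is the probe. SiR-actin and FastAct_X barely stain this species despite their usefulness in eukaryotes, so a dim image does not imply scarce actin. Poor binding to the divergent actin is plausible, although poor uptake has not been excluded.

Switch to the original SPY650-FastAct, checking that the name has no X suffix. Dilute the stock 1:1,000 into a fresh aliquot of culture, seal it anaerobically in an uncoated glass chamber, and wait at least three hours. Image under anoxic gas near 22 °C, exciting at 640 nm every 10–30 seconds. Cell bodies and moving protrusions should fluoresce, while bacterial partners and unstained cells stay dark.

Use these movies to locate actin, but measure tip speed separately, because FastAct roughly halves it. Film an unstained aliquot of the same culture by phase contrast, align on the cell body, and divide length change by time on kymographs. Report that as the native rate. The size of the slowdown rests on little evidence, so calculate your own stained-to-unstained ratio.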